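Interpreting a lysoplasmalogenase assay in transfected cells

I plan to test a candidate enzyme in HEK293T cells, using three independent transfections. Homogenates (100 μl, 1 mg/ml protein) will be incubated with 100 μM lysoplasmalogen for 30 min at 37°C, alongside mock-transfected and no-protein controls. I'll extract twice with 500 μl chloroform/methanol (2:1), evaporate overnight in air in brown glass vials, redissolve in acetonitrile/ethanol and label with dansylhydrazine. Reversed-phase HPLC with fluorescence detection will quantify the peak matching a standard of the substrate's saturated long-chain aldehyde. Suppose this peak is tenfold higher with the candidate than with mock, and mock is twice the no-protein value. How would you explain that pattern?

The aldehyde begins as the substrate's vinyl ether chain. Once released, some can be oxidized or reduced by cellular enzymes or bound to amines. Dilute homogenate without added cofactors limits metabolism, however, and both transfections share these routes. Suppressed aldehyde removal is therefore an unlikely source of a tenfold difference.

The remaining aldehyde partitions efficiently into chloroform. Overnight drying in air could lose some through oxidation or evaporation, but a saturated long-chain aldehyde is only modestly volatile and has no oxidation-prone double bonds. To create the pattern, recovery would have to differ about tenfold between nearly identical extracts. Shared losses would mainly lower the absolute yield.

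Uncleaved substrate and cellular plasmalogens also enter the extract, and acidic labelling could release aldehyde from them. Extensive cleavage would raise all the peaks and compress the difference, so the low controls show that this contribution is small beside the candidate's signal.

The best explanation is that the candidate confers lysoplasmalogenase activity, most likely by hydrolysing the vinyl ether itself. With the no-protein value set at 1, mock is 2 and the candidate is 20. The blank reflects substrate impurity or chemical cleavage, while the small mock excess reflects endogenous activity, cell-derived aldehyde or both. Absolute rates would need standards carried through the whole workup.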